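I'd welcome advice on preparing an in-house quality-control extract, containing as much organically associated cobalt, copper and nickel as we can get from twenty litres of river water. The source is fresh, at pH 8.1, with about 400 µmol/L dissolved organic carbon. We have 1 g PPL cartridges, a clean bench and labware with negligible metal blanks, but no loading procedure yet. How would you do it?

Contamination is everyone's first fear with trace metals, but your clean bench and low blanks address that. I would think about the point where material must cling to a surface or be thrown out. Any such sorting favours one sort of material, and the sort you want may be on the wrong side. Researchers who isolate mitochondria from flies lacking parkin lose most of a damage signal, probably because the injured organelles separate differently from healthy ones.

PPL holds neutral molecules much better than charged ones, and at your river's pH most metal-binding molecules are charged. Loading untreated water would feel gentle, but would send them down the drain and leave you a weak extract.

Filter, then add trace-metal-grade HCl until the measured pH is 2. Some complexes will come apart, but carbon retention rises about fourfold, which more than compensates. Expect about four times the cobalt and roughly twice the copper and nickel. Those last two gains won't carry over to a source with a salinity of about 17 or more.

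Condition each cartridge with methanol and then 0.01 M HCl, and slowly load one litre. Rinse with two cartridge volumes of the same acid, dry under nitrogen, elute with at least 5 mL methanol, and pool the eluates.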